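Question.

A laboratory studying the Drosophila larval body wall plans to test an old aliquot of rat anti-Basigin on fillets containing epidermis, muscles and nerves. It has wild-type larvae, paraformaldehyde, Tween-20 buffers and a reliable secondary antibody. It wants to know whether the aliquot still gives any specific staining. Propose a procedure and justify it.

Model answer. The test reads antibody binding in a mixture of tissues, where preparation can leave some of the target unrecognizable and so apparently missing. Blots of the lipid carrier ApoE show a similar trap, reading low with one antibody when attached sugars possibly shield its site. In fillets, fixing first can erase epidermal Basigin staining while sparing neurons and neuromuscular junctions, which is why epidermal studies apply the primary live for 15 minutes.

That loss misleads only if the conclusion depends on the epidermis. Here, specific staining anywhere answers the question. The epidermis may well be blank without changing the verdict on the aliquot.

Fix conventionally in 4% paraformaldehyde, wash and block with Tween-20, and apply primary and secondary antibodies. Include the usual no-primary fillet. Neurons and junctions labeled above that background show that the aliquot still binds.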